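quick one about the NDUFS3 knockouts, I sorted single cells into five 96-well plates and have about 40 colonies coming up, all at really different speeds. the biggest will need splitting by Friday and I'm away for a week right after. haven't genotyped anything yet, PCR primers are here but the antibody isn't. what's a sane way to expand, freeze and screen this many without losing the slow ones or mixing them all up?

Freeze the fast ones before you go, leave the slow ones growing, and genotype when you're back. True knockouts may well be the slow ones, so don't discard by size. Feed everything high-glucose medium with 1 mM pyruvate and 50 µg/mL uridine to support respiration-deficient cells.

Today, give each clone a permanent ID from its plate and well, mark the plate base, and photograph the map. Move the biggest into 24-well plates now if they're ready.

By Friday, divide each large clone between a cryovial, a pellet for DNA, and a sparse backup well. Freeze in 90 percent serum with 10 percent DMSO in a slow-cooling container at minus 80°C, which is fine for the week. Split medium colonies lightly into 24-well plates. Leave tiny ones in place with 200 µL of fresh medium and PBS in the empty wells. Ask a colleague for a half-medium change midweek, using fresh tips for every clone. Without help, freeze anything likely to overgrow.

On your return, PCR across the cut site alongside parental cells, Sanger sequence, and analyse with ICE or TIDE, since a gel misses small indels. Keep three or more clones with frameshifts in all alleles, plus a couple of unedited ones, bank several vials each, and confirm by western when the antibody arrives.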